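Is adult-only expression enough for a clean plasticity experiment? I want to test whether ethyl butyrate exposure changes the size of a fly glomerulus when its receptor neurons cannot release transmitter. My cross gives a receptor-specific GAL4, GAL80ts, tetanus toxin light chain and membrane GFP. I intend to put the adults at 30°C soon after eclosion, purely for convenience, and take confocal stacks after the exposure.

No. Even with development protected, tetanus toxin can injure olfactory receptor axons, so full induction at 30°C could leave you measuring damage. Youth and warmth both seem to make it worse, although that is anecdotal and comes from one driver.

Aim for the gentlest induction that still stops transmission. A usable, unproven starting point is to rear at 17°C, leave adults there for eight days, and then give about four days of odor or air at 27.5°C. Take inactive-toxin flies through everything in parallel.

Two checks matter more than the exact temperature. First, show that output is blocked, for instance by imaging projection neurons, since a weak driver may not silence at 27.5°C. Second, examine the axons blind and compare raw volumes, since normalizing within genotype conceals a shrunken baseline.

Should damage appear with the active toxin alone, go older or cooler and retest the block. If it clears only as transmission returns, bring in a different silencer. If the axons are sound and output is blocked, keep that schedule.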